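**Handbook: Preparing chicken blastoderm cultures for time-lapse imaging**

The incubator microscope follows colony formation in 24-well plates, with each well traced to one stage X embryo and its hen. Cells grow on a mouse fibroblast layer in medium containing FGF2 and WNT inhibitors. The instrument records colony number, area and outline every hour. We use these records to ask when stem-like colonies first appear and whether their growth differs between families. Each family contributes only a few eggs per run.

A growth curve arises only when an embryo's cells attach and remain stem-like, and the fibroblasts beneath them largely decide whether that happens. Primary mouse embryonic fibroblasts (MEFs) are the customary choice, but in this medium they leave roughly nine embryos in ten without a colony to track. The STO line supports colonies from most embryos, for reasons that remain unknown.

1. **Grow STO in DMEM with 10% fetal bovine serum.** Do not substitute MEFs when stocks run low, because even two WNT inhibitors will not compensate.
2. **Apply 10 µg/mL mitomycin C for two hours, wash, and freeze aliquots.** This stops feeder division and lets every family share one batch.
3. **Thaw onto 0.1% gelatin in 24-well plates a day ahead.** The layer needs time to attach.
4. **Gently pipette each area pellucida apart and give it its own well.** Pooling would conceal which embryos failed.
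5. **Feed daily with medium containing IWR-1, XAV-939 and 4 ng/mL FGF2.** On STO, the inhibitors work better together. FGF2 at 10 ng/mL or above impairs passaging. Leave out PD0325901 and CHIR-99021, since each suppresses colony formation.
6. **Passage after two to three days.** Use Accutase for five to seven minutes and replate on fresh STO in 12-well plates to provide room for growth.
7. **Divide embryos with stem-like colonies by embryos seeded.** Accept flat colonies with large nuclei and prominent nucleoli. Widespread differentiation should prompt a feeder check before any family is blamed.
8. **Confirm identity, since images alone cannot.** Stain for SSEA-1, measure POUV, SOX2 and NANOG against fresh blastoderm, and examine embryoid bodies for all three germ layers.

Book imaging early, as these cultures persist for only several passages and express pluripotency genes more weakly than the embryo. The procedure has a narrow evidence base, so test each feeder batch and the inhibitor doses on surplus eggs.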